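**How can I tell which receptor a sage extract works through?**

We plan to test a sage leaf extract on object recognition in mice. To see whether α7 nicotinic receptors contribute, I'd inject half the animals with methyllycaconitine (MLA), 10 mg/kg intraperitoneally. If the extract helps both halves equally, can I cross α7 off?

**Best answer:** What stands out is the systemic injection. MLA works well in vitro, but that dose appears, from scant evidence, to occupy just a sixth or so of mouse brain α7 receptors. Your extract could act through the remainder.

Labs report differing outcomes, so compare vehicle, a known selective α7 agonist, and agonist plus MLA under your exact conditions. If that agonist's benefit survives, your negative is uninformative. When starting fresh, one practical option is choosing by measured brain occupancy, which is nearly complete for NS-6740 at 10 mg/kg subcutaneously. Leave α7 in contention until you've demonstrated blockade.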